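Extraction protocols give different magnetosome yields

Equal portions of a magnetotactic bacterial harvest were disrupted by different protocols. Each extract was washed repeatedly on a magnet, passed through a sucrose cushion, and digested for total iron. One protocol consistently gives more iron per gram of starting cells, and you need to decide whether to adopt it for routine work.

Find out how completely each protocol broke the cells before ranking them. Intact cells are magnetic and can remain after ten washes and a 60% sucrose cushion. Magnetite may account for only 25–45% of their iron. Broken cells lose the remainder during washing, whereas intact cells carry everything into the assay, so worse lysis can give a higher reading.

1. Count cells before and after disruption in every batch, using a permeant DNA stain with microscopy or flow cytometry. After allowing for dilution, divide the final count by the initial count to obtain u, the unlysed fraction.

2. Search many low-magnification electron microscopy fields of the product. If you find whole cells, disrupt and purify again before repeating the assay.

3. Calculate measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)]. Here f is magnetite's share of cellular iron, which varies with growth conditions, and k is the recovery of cells relative to free magnetosomes. Unless you have measured them, use 0.25–0.45 for f and 0–1 for k.

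4. Do not credit a difference within that range to better yield. With equal recovery, the overestimate is roughly 25–45% at 90% lysis, but only 2–4% at 99%.

5. Thoroughly disrupt and rewash one aliquot, and only rewash a second. Extra iron loss accompanied by disappearing cells supports carryover. Nano-flow cytometry offers another comparison for single, membrane-wrapped magnetosomes, although it counts each chain once and misses large aggregates.

6. Favor mechanical lysis in future. Choose cold, pulsed probe sonication for about 20 minutes for the fullest release, or homogenization at 10 kpsi for chain preservation and scale.

The bias figures are calculated and have not been validated as correction factors, which is why step 5 matters. Once lysis is nearly complete and the product is free of cells, iron is a reasonable measure of magnetosome mass.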